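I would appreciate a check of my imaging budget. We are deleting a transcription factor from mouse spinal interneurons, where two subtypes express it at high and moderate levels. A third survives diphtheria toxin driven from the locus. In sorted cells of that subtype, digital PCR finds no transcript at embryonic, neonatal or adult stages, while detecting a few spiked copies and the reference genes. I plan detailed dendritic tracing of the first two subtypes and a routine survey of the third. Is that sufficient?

Most people would concentrate on the expressing subtypes and predict no direct change in the third, and that is the right plan here.

It would be risky if survival were your only evidence. Cells with low expression can escape ablation while still relying on the factor, and deletion can then push them beyond the low end of the normal subtype range. However, you have tested the purified cells across development with an assay that detects a few copies, and found none. There is no sign of a small supply for deletion to remove.

Proceed with knockouts and littermate controls at the same age and spinal level. Identify the subtypes with markers independent of the deleted gene, and trace the two expressing populations blind to genotype. Count cells so that you can tell loss from altered shape, and treat the animal as the unit of replication. The routine survey is enough for the third population. Should it change unexpectedly, look first for an indirect effect from its altered neighbors.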